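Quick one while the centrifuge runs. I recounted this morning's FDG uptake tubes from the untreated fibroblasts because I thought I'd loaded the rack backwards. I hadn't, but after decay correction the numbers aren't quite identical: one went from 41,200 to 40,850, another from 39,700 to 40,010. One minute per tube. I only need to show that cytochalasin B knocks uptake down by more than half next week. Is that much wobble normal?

Yes, that's normal. Counting noise is about the square root of the counts collected, so 40,000 counts carries a standard deviation of roughly 200, and the difference between two readings has one of about 280. Your changes of 350 and 310 are both under 1% and fit comfortably, especially as decay correction scales up the noise in the later count.

A drop of more than half will be easy to see, and one minute per tube is plenty. Variation between wells will matter more, so run vehicle and cytochalasin B in triplicate on the same plate and decay-correct to the same time.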